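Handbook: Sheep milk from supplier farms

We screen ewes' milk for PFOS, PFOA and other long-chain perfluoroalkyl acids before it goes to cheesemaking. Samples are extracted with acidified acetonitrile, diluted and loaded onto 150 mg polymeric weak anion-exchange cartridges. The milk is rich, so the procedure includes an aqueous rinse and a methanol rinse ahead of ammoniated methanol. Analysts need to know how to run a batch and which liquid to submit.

Most analysts would rinse away the interferences and submit the ammoniated methanol, and that is correct here. The choice becomes unsafe with magnetite coated in primary-secondary amine, from which organic solvent alone can release long-chain PFAS. This procedure uses weak anion-exchange cartridges, which retain the acids through methanol and release them when base neutralises the sorbent.

1. Add isotope-labelled standards to 2 g of milk so that they undergo the same losses as the analytes. Include a blank and a spiked milk in the batch.
2. Shake with 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride. This precipitates protein and separates an organic layer.
3. Centrifuge, hold the upper layer at −20 °C for an hour and filter it, since fat can clog the bed.
4. Dilute 1 mL twentyfold with water and check that it is mildly acidic, which keeps the sorbent charged.
5. Condition the cartridge with 4 mL each of 0.1% ammonium hydroxide in methanol, methanol and water to clean and wet it.
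6. Load at about one drop per second to allow binding.
7. Rinse with 4 mL of 25 mM acetate buffer at pH 4 to remove salts, then with 4 mL of methanol to remove neutral material. Both rinses can go to waste, because the target acids remain bound.
8. Elute with 4 mL of 0.1% ammonium hydroxide in methanol. Keep this fraction, which contains the PFAS.
9. Evaporate nearly to dryness under nitrogen and redissolve in 200 µL of methanol. Submit it in polypropylene without PTFE liners to limit contamination.
10. Review the controls before reporting. Look for a clean blank, corrected recoveries of 70–120% and replicate relative standard deviations below 20%.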